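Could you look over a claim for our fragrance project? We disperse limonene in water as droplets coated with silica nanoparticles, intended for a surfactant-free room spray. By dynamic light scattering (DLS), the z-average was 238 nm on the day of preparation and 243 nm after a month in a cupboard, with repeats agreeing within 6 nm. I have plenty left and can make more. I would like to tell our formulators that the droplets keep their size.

Limonene dissolves slightly in water, so it can migrate from small droplets into large ones. A z-average can stay flat through weeks of such ripening. Hold the claim until you have compared fresh and stored emulsion by analytical centrifugation, which separates sizes before detecting them. Overlay the volume-weighted cumulative distributions and look especially for a larger standard deviation, then for a higher mean, coarse tail or second population, judging each against replicate scatter. Check whether your DLS polydispersity rose too. The evidence comes from a few copolymer-stabilised systems, so your silica-coated droplets may still prove stable.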